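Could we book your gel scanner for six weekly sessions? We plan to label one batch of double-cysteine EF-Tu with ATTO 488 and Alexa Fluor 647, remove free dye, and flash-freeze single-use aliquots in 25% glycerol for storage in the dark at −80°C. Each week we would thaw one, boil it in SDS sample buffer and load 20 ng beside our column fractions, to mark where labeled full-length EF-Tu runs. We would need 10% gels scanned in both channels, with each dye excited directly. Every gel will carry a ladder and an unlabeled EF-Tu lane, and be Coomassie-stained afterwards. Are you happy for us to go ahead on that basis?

Your six aliquots all have to behave as the same marker, so I first wondered whether week six could differ from week one. They come from one labeling, stay dark at −80°C and are thawed only once, which leaves little opportunity for bleaching, proteolysis or freeze-thaw damage. Some loss of EF-Tu activity would be irrelevant, since you boil it in SDS anyway, and the glycerol will only help it sink into the well.

The batch itself won't be a single species. With two cysteines and two dyes, you can get molecules carrying one of each, two of the same, or an unfilled site. That would matter for a stoichiometry or FRET measurement. Here, each dye adds roughly a kilodalton to a protein of about 43 kDa, so on a 10% gel I would expect at most a slightly broadened band or close doublet near the unlabeled protein. Your unlabeled lane and ladder will show any offset, and the marker would still tell you where labeled full-length material runs.

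The two dyes won't be equally bright either, and they may not tolerate hot sample buffer equally well. But 20 ng is about half a picomole, which is comfortable for a fluorescence scanner at ordinary labeling efficiencies, even with some loss. Exciting each dye directly means you aren't relying on energy transfer surviving denaturation. Any released dye should run near the front, well away from EF-Tu.

Then there are differences between gels and between the two kinds of image. Migration will drift a little from week to week, but the marker runs beside the fractions it is identifying, so they drift together. Coomassie can quench fluorescence and adds its own far-red signal, but you stain after scanning. The 20 ng band may be faint in that stain, which costs you nothing because you will already have its position from the scan.

None of these differences is large enough to mislead you about where the band runs. Yes, go ahead and book the six sessions as you have described them.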